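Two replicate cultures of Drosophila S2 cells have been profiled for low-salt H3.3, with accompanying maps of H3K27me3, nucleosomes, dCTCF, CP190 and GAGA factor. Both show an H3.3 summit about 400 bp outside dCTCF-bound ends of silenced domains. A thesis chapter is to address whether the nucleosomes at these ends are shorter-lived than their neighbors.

Most people would first divide the summit's H3.3 signal by that of its flanks and treat a ratio above one as faster exchange. Writing out how the signal arises shows what this assumes.

In a simplified picture, H3.3 nucleosomes arrive at rate d and are removed with rate constant k. Their abundance A obeys dA/dt = d − kA, giving A = d/k at steady state. A peak can therefore reflect greater H3.3 delivery or longer residence. Slowly replaced nucleosomes that favor H3.3 could produce one, although that mechanism is untested. Replicates share this ambiguity.

Now label new histones regardless of variant for a short time t. With occupancy N, the signal is proportional to N(1 − exp(−kt)), or approximately Nkt. Label per nucleosome thus follows k. The direction must come from a measurement such as CATCH-IT in the same cells.

The remaining steps follow from the need to average a narrow feature.

1. Misalignment smears it, so score input-normalized H3K27me3 in 200 bp bins with T = (L − R)/√min(L, R), flooring the two flank means L and R above zero. Screen with 4 kb flanks against a cutoff from randomly resampled bins, then maximize |T(4 kb) × T(600 bp)| within each candidate. Only sharp transitions are suitable.
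2. The feature is off center, so orient all edges alike, confirming the euchromatic side by active marks and expression.
3. Opposite behaviors cancel, so group edges by proteins within 1 kb and keep non-boundary sites for comparison.
4. Plot H3.3, labeling and density, comparing summit with flanks. GAGA factor sites should show both H3.3 and labeling rising.
5. Since N is low at the summit, check that any labeling dip persists per nucleosome.

Expect lower turnover at the dCTCF edges, though this expectation rests on averages from one cell line and has no established magnitude. Without labeling, the chapter should state the enrichment and note that existing labeling data point toward slower replacement.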